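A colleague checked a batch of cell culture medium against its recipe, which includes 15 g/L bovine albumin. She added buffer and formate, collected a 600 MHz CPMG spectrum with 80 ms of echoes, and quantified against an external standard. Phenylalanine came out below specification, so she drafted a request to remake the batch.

The albumin was still in the tube. It binds phenylalanine, reducing its CPMG signal and, under fast exchange, broadening its lines correspondingly. The batch may be fine.

She should run albumin-free medium identically and compare half-height linewidths in Hz. Phenylalanine's width increase, minus formate's increase to remove shimming differences, gives the broadening B. Her reading multiplied by 1 + 0.567 × B estimates the total. That empirical relation matches her settings but is unproven in medium, so she should confirm it on a methanol-extracted portion before discarding anything.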